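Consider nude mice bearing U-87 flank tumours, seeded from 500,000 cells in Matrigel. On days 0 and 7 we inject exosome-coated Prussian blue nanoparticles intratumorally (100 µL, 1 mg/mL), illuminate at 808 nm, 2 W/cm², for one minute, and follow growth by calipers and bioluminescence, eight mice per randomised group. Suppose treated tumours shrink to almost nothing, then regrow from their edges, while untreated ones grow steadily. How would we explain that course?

My first thought is that the particles absorb at 808 nm and heat the tissue around the injection, but I want to check what else each step does.

Could the laser alone destroy the tumour? It delivers 120 J/cm², but unpigmented tissue absorbs weakly at this wavelength. I would roughly estimate warming of several degrees to around ten, whereas killing within a minute needs temperatures in the mid-fifties Celsius. A deposit of 100 µg of Prussian blue absorbs far more strongly. Light alone is therefore an unlikely cause of near-complete regression, though a laser-only group with temperature readings would confirm that.

The injection itself is large for a small tumour, so it could tear tissue, cause swelling and leak back along the needle track. That would make coverage uneven, but would hardly remove most of the mass. The Matrigel could inflate early measurements and then resorb, but it is also in the controls, which keep growing. I expect little toxicity from unilluminated Prussian blue or its membrane coat.

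The pigment also absorbs some luciferase emission, while heat inactivates the enzyme and vascular damage restricts luciferin delivery. Early bioluminescence could therefore exaggerate killing. None of that shrinks a tumour between calipers, however, so the regression is real.

I would explain the course as photothermal ablation of the bulk, followed by regrowth from a surviving rim. The particles stay concentrated near the injection, light weakens with depth, and blood flow and surrounding tissue cool the margins. Cells there receive a sublethal dose, keep their blood supply and repopulate the site once treatment ends, with no need for acquired resistance. I would check margin temperatures and look for viable, proliferating rim cells a day or two after treatment, then improve coverage with several injection sites, a beam extending beyond the tumour and, if needed, longer illumination.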